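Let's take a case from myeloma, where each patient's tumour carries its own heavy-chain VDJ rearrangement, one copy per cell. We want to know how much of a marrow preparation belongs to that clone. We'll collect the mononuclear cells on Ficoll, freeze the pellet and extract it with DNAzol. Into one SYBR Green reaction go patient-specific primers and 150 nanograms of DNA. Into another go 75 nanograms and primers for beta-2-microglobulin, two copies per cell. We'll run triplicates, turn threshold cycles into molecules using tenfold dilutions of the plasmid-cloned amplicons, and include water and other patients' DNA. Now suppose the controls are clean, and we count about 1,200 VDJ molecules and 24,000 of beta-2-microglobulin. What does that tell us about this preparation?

Each tumour cell contributes one VDJ molecule, while every cell contributes two of beta-2-microglobulin, so the first reaction counts clonal cells and the second counts all cells. Our 24,000 reference molecules represent 12,000 cells in 75 nanograms. The VDJ reaction received twice as much DNA, or 24,000 cells' worth.

We might wonder whether plasmid standards count genomic templates faithfully. After the first few cycles, both reactions are mostly copying the same short product as their standards, and any offset common to the two assays cancels in the ratio. We also have a check to hand. At roughly 6.5 picograms per diploid cell, 75 nanograms should contain about 23,000 reference copies, very close to our count. We have no reason to expect a large distortion, and the clean controls support the specificity of the VDJ signal.

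We therefore divide 1,200 clonal cells by 24,000 total cells and find that about 5% of this mononuclear preparation, or one cell in twenty, belongs to the myeloma clone.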